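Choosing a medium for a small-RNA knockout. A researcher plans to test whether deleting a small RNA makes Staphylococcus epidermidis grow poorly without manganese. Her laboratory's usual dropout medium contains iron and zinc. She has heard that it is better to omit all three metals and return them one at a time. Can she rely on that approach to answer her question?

With iron present, a real defect can go unseen. The S. aureus ΔrsaC mutant grows worse than wild type when all three metals are absent, but 1 µM iron restores growth, as does 1 µM manganese. Omitting the three exposes that mutant's defect. Success with a different RNA in S. epidermidis is plausible rather than assured, so the experiment should include its own check.

Treat RPMI containing 1% casamino acids with Chelex, then add 1 mM MgCl₂ and 100 µM CaCl₂. Preculture both strains in it overnight. Dilute 1:100 into this base, into separate 1 µM additions of manganese, iron and zinc, and into the usual dropout.

A defect corrected by manganese remains worth pursuing when iron also corrects it. To assess specificity, restrict metals with calprotectin in defined medium and ask whether removing the manganese importers aggravates the defect, relative to the importer-deficient parent. A stronger starvation-reporter signal adds support.

If the defect survives in the usual dropout, she can keep that medium for this knockout. If iron or the usual dropout diminishes it, she should continue without iron.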